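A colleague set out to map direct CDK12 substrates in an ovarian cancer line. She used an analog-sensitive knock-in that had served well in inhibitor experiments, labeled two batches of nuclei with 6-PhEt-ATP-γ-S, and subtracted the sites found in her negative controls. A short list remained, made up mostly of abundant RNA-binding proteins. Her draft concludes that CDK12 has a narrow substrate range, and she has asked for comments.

That conclusion could mistake a detection limit for kinase selectivity. A knock-in can be fully inhibitable while labeling so weakly in nuclei that most targets go unseen. Look for the known substrate, the RNA polymerase II C-terminal domain, searching its noncanonical repeats because the consensus repeats lack trypsin sites. Its absence would be a warning.

The main revision is to repeat the experiment after expressing extra tagged CDK12-AS in the same line. Show by immunoblot that the level rose, and by immunoprecipitation that the added protein binds cyclin K. Several times as many sites may emerge, though that expectation has little support across cell lines. Before paying for another run, treat aliquots with p-nitrobenzyl mesylate and confirm that the thiophosphate ester signal clearly exceeds that of the original cells.

Require each site in both replicates, and reject any seen in wild-type nuclei with analog or overexpressing nuclei with ordinary ATP. Since surplus enzyme can create artifacts, compare hits with inhibitor phosphoproteomics at native expression, including combined CDK12/13 inhibition to allow for redundancy. Even then, undetected proteins may be substrates.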